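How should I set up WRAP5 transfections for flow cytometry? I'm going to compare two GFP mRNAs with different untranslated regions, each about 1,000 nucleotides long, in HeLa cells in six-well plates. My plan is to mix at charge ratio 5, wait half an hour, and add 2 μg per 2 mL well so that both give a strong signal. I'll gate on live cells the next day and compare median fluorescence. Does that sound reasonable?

I'd drop to 1 μg per well, with 3 nmol of WRAP5. Just-mixed particles at 2 μg injure HeLa membranes enough to release roughly 20% or more of the lactate dehydrogenase (LDH), and 20% is where toxicity is called. A live gate won't solve that. It removes leaky cells from the plot and leaves you comparing the survivors of a damaging treatment. Fresh 1 μg is nontoxic, and its signal may be the same or lower.

If that is too faint, you can refrigerate the mixed ratio 5 particles at 4 °C for 30 days. They then cause very little LDH release at 2 μg and still express. Overnight storage won't do it.

Nobody has established that this gives more than the half dose, so save some unmixed stocks and put stored 2 μg, fresh 2 μg and fresh 1 μg on one plate. Measure LDH in the medium before harvesting. Should fresh 2 μg come out nontoxic, forget storage. Otherwise, switch only if stored particles are nontoxic and brighter than fresh 1 μg in two batches. Until then, run both constructs fresh at 1 μg.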